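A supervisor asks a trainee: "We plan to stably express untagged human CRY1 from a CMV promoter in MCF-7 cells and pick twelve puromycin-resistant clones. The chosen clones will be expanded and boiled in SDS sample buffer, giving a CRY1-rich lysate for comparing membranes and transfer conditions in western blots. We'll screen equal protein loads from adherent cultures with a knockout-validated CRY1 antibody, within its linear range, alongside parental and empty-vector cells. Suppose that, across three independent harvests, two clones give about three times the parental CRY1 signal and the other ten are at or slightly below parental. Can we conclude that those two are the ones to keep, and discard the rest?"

We start from what the clones are for, which is a lysate with plenty of CRY1 per microgram of protein. Keeping the brightest two assumes that the band is CRY1, that the difference is reproducible, and that it will still be there in the material we boil. The knockout-validated antibody, equal loads and linear range cover identity and quantification.

Could the ranking mislead us? CRY1 represses its own gene through CLOCK and BMAL1, so some of the ten dim clones might express the transgene while turning down endogenous CRY1. With untagged protein, we could not tell them from non-expressers. That would matter in a study of clock function, but a membrane binds CRY1 the same way whichever gene supplied it, and those clones still give us less in total. Likewise, if a bright clone owed its signal to extra endogenous protein, its lysate would serve just as well.

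CRY1 abundance can also oscillate, so we might have caught two clones at a peak. For that to explain the result, the same two would have to peak in three independent harvests while the other ten and the parental cells never did. That is implausible in cultures we have not deliberately synchronised, particularly in a line with weak rhythms such as MCF-7.

Finally, CMV promoters can be silenced during expansion. However, the signal has held over three harvests, we have two clones, and once a batch is boiled and aliquoted, later drift in the culture cannot affect it. Membranes and transfer conditions will be compared using the same lysate, so even a modest fall from threefold would not bias the comparison.

We see little risk in the obvious choice. We keep those two clones, discard the other ten, and expand and freeze them as usual.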